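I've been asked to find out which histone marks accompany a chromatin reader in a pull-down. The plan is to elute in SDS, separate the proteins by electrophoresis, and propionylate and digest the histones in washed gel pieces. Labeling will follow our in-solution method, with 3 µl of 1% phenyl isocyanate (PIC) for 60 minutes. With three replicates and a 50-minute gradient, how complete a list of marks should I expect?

Most people would worry about SDS spoiling the electrospray, but washing the gel pieces takes care of that.

I'm less comfortable with the join between two protocols. Reagent amounts are chosen for a particular starting material, and when that material arrives by a new route, the old amount may no longer finish the reaction. My peptides will come out of polyacrylamide, perhaps with something that uses up PIC, though that mechanism hasn't been tested.

I should therefore expect each peptide's signal to be shared between a labeled and an unlabeled form. Common marks will probably still appear, but faint ones may drop out, making the reader's chromatin look simpler than it is.

The in-solution dose leaves an appreciable fraction of gel-extracted peptides unlabeled, and I can't count on a longer wait to make up for it. I'll extract without formic acid and prepare the peptides in 10 µl at pH 8.5. Working in the hood, I'll mix 5 µl of PIC with 95 µl of acetonitrile just before use, add 3 µl of this 5% stock, and incubate for 90 minutes at 37 °C.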